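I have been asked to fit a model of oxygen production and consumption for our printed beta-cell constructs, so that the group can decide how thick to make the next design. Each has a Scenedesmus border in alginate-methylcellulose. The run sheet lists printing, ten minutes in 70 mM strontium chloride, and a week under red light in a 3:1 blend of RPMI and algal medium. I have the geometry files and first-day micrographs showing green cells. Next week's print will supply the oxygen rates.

My model needs a production rate from healthy algae, and this run sheet may not give me one. Scenedesmus taken directly from strontium into an RPMI blend can look fine and then die over the following days, so the micrographs settle nothing. I could end up fitting a handling injury and recommending a needlessly thin design.

The change that matters comes as soon as the strontium is off. I will cover each construct completely with TRIS-phosphate algal medium (TP), leave it for five minutes, and then swap in the blend. A brief dip would save very little activity. To spare the beta cells, my TP will contain 0.75 g/L sodium nitrate in place of ammonium chloride.

Before fitting anything, I want soaked, unsoaked and TP-only prints read on days one, four and seven. I will calculate yield as (Fm′ − F)/Fm′, from steady fluorescence F and the saturating-pulse maximum Fm′. The evidence covers only one strain, so ours needs this check. Even soaked algae may take four to seven days to catch up, which means I should let production vary with time.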